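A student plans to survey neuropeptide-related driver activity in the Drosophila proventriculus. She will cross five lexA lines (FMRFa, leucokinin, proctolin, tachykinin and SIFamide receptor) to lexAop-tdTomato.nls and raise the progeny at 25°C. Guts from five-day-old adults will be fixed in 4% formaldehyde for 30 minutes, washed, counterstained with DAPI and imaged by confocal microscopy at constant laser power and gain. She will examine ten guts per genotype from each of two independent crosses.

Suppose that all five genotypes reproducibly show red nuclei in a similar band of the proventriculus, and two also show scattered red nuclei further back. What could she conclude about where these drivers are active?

The obvious reading is that all five drivers are active in one band of the proventriculus, and that two are also active in cells further back.

However, it would be surprising for drivers from four different neuropeptide genes and a receptor gene to label the same band. What all five genotypes certainly share is the reporter. A lexAop construct contains a minimal promoter that can respond to enhancers near its insertion site, producing tdTomato in particular tissues without any LexA. That protein would be nuclear and would appear in the same place in every cross, exactly as seen here. Nuclear localisation argues against ordinary gut autofluorescence, but it does not exclude leaky expression. Ten guts, two crosses and constant imaging settings cannot exclude it either, because the leak would be just as reproducible as real driver activity. None of her samples carries the reporter without a driver.

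The scattered nuclei are better evidence. The other three genotypes carry the same reporter and lack them, so a general leak does not readily explain that signal.

She should cross the reporter to a driverless stock, such as w1118, and process five-day-old progeny alongside the others at identical settings. If the band appears, it is reporter background, and only signal clearly above it can be credited to a driver. An independent lexAop reporter at another insertion site would help reveal any activity it masks. If the band is absent, it is driver-dependent, although sequences shared by the driver constructs could still be responsible.

For now, she can conclude that two drivers are probably active in the scattered posterior cells. She cannot assign the shared band to any of the five, and reporter leak is its most likely explanation.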